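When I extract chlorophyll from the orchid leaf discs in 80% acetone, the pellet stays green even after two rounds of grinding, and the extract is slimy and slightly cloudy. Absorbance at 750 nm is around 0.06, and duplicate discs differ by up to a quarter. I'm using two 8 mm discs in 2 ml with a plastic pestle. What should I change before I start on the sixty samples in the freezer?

Change the grinding first. The green pellet means extraction is incomplete, most likely because tough cuticle and mucilage are protecting the tissue from your plastic pestle. Suspended mucilage would also explain the cloudiness, and together they could easily account for your poor duplicates.

Grind the discs to a powder in liquid nitrogen, using a mortar or a bead mill with steel beads, without letting them thaw. Failing that, slice them finely and use a chilled mortar with a pinch of quartz sand. Extract first in cold 100% acetone, in which mucilage doesn't swell, then re-extract the pellet with 80% until it is colourless. Pool the extracts and adjust to 80% acetone in a known volume, say 5 ml. Many thick-leaved orchids accumulate acid overnight, which degrades chlorophyll, so add a little magnesium carbonate when grinding and buffer the aqueous portion at pH 7.8. Work cold, in dim light, with tubes capped.

Spin at 12,000 g or more for 10 minutes after the final dilution, and read in a glass or quartz cuvette. Aim for A750 below about 0.01 and a red peak between 0.2 and 0.8. Subtract A750 from the readings at 663.6 and 646.6 nm, then use Porra's equations for buffered 80% acetone.

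If the pellet stays green or the slime persists, soak thinly sliced discs in 2 to 3 ml of DMF in the dark at 4 °C for 24 to 48 hours, and use the DMF equations. This saves a lot of grinding with sixty samples, but DMF is a reproductive toxicant absorbed through skin, so it needs a fume hood and compatible gloves.

Try the method on five or six replicates from a spare frozen leaf, avoiding the midrib. Start the real samples once the residue is colourless and replicates agree within about 5%, taking out ten or so at a time with treatments mixed across batches.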